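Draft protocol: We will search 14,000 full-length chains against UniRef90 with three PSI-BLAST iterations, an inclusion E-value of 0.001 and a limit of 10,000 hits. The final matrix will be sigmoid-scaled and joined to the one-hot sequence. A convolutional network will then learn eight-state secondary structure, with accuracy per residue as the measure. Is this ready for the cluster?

Comments: Only the most inclusive stage of the search survives, yet the labels belong to one protein. Pooling ever more distant cases tends to wash out individual detail. Here, late recruits can differ from the query in local structure, which is probably why a third-round matrix can lose one or two points with no visible error.

Stacking the first two rounds can do better for less searching, and raw scores may help slightly. Experience elsewhere is mixed, so build in a check:

1. Use `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`, and verify that both matrices are written.
2. Join both raw 20-column log-odds blocks to the one-hot sequence.
3. On a pilot subset, also run round 3. Compare single rounds with the stack, and raw with scaled scores.
4. Choose on validation chains, using several seeds and a bootstrap over chains, before launching the rest.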